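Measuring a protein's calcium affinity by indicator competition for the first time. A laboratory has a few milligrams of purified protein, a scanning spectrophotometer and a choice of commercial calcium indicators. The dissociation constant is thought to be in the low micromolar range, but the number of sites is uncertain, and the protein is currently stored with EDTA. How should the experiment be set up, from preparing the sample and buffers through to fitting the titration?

Titrate calcium into about 25 µM each of protein and 5,5'-dibromo-BAPTA, whose Kd of roughly 2 µM suits this range.

Use Chelex-treated 20 mM HEPES, 100 mM KCl, pH 7.4, stored in plastic. Desalt the protein twice, because residual EDTA mimics a tight site, then remeasure its concentration.

In an acid-washed quartz cuvette at constant temperature, follow 263 nm through 3 to 5 µM calcium additions, widening the steps near saturation. Get endpoints with 1 mM calcium and a separate EDTA-treated aliquot. Titrate indicator alone to establish its Kd and background calcium.

Repeat at twice the protein concentration and fit both dilution-corrected curves together using full mass balances, for example in DynaFit. Compare whole-number site models, keeping the simplest with patternless residuals. Much weaker sites may need calorimetry.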